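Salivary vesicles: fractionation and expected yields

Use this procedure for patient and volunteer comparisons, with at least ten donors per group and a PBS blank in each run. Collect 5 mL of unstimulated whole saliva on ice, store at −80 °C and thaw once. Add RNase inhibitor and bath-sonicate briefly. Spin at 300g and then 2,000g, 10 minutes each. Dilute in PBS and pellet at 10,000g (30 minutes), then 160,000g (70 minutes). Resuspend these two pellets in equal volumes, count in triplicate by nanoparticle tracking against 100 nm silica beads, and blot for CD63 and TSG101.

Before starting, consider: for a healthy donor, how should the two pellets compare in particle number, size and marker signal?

I think of differential centrifugation as a method built for culture medium, which is thin, contains few cells and lets particles sediment independently. Saliva contains a mucin network that can slow vesicles or drag them into early pellets. To reverse the comparison, though, mucus would have to survive both clearing spins and then carry a large share of the small vesicles down at 10,000g. Sonication loosens that network, and PBS dilution lowers viscosity before either pellet is collected. I would expect some lost yield and overlap, but probably no reversal.

The method also assumes reasonably intact material, so I wonder about freezing whole saliva. Thawing can rupture or aggregate vesicles and release fragments from epithelial cells and leukocytes. Yet small vesicles generally survive one thaw from −80 °C well, and most would have to vanish or clump to erase their numerical advantage. Cell fragments may add to both pellets, so I would treat the yields as those of frozen whole saliva, without assuming that every particle was secreted.

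For a healthy donor, I therefore expect the 160,000g pellet to contain more particles, plausibly severalfold more, with a mode of roughly 100–150 nm by tracking. The 10,000g pellet should contain fewer, with a broader distribution extending to several hundred nanometres. With equal volumes loaded, CD63 and TSG101 should generally be stronger at 160,000g. Some signal at 10,000g, particularly CD63, would be normal, because larger membrane particles and trapped small vesicles also carry these proteins.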